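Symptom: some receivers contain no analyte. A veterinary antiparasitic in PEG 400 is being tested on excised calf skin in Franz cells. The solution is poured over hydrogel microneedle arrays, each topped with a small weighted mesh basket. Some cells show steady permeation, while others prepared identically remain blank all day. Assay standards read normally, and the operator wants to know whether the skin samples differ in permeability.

Blanks like these arise when needles slip out beneath a loose weight before absorbing water from the skin. PEG 400 hardly swells them, so they transmit nothing. Look for unswollen needles above an imprint before blaming the tissue.

Replace the basket with a fixed restraint. Surround the inserted array with a spacer about 0.5 mm thick, cover both with a rigid open grid, and clamp the stack between donor and receiver. Pour in the solution last. Experience comes from porcine skin, so confirm in a pilot that your needles finish swollen and embedded.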